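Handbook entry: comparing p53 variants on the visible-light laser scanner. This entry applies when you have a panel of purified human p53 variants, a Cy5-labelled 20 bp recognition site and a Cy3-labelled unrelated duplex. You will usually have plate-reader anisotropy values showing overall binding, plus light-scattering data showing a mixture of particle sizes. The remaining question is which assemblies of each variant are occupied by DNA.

1. Incubate each variant with both duplexes for 15 minutes at 25°C. Include wild type, a binding-defective control and protein alone, to define positive and background signals.
2. Treat with fresh 0.025% glutaraldehyde for 20 minutes. This is the essential step, because fixed p53 can keep its duplex in SDS despite the fixative's weak reactivity towards DNA. Excess fixative distorts migration.
3. Add SDS loading buffer and leave the tubes unheated, since retention after heating needs its own test.
4. Separate on a 4–12% MOPS gel at 4°C and 150 V. This resolves the assemblies that anisotropy averages together.
5. Image Cy5 and Cy3 across the whole gel. Retained DNA lies near 260 kDa and above, so inspecting only the front would miss it.
6. Stain for protein last, to avoid interfering with fluorescence, and superimpose the images. Dye divided by stain estimates each band's relative DNA loading, though not absolute stoichiometry.
7. Assess specificity from competition and the upper bands, because unrelated DNA also labels single tetramers. Confirm dark variants on native gels, since retention could differ between variants.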